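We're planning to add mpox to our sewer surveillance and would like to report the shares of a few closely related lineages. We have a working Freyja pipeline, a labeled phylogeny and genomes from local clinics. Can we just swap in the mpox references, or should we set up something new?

Test before rebuilding. In SARS-CoV-2, Freyja's root barcodes misallocate abundance between neighbors, and WEPP does much better by selecting, pruning and refitting tree haplotypes before summing by lineage. WEPP is accurate on simulated mpox and might beat barcodes for you.

Withhold your clinic genomes from an otherwise complete, current tree, and use them to simulate known mixtures at your normal depth and read quality. Score plain Freyja, Freyja with 0.5% pruning and refitting, and WEPP. Take the simplest one that recovers the shares accurately, and if that is plain Freyja, keep your pipeline.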